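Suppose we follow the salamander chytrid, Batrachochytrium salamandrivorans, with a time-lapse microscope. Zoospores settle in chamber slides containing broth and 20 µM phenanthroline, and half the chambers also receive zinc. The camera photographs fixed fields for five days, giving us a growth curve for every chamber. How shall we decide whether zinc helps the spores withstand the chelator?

Calling zinc useless because both curves are flat would miss its benefit. At this dose, zinc gives no detectable rescue during exposure, yet partly restores growth afterwards in plain medium. That is known from one strain in wells, so check your chambers. Run 4, 20 and 100 µM chelator, because too little allows unaided recovery and too much leaves none to see. On day 5, change every chamber identically to plain medium, confirm that spores remain, and film four more days. If zinc chambers then outgrow chelator-only chambers, report improved recovery.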